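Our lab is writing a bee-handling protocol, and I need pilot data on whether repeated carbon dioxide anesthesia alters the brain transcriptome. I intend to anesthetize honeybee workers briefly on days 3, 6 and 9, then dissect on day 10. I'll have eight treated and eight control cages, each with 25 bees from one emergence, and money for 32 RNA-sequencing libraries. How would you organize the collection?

Assume your cages will contain both nurse-like and forager-like workers. That division appears by day 8 among bees of one age, even those kept dark, and involves about ten times the number of brain genes that gut microbiota treatment affects. An accidental surplus of either kind could distort your verdict on anesthesia.

1. Pick surplus bees randomly from all sixteen cages, plus nurses and returning pollen foragers from their hives.
2. Log weights and blind hypopharyngeal gland scores. Put brains and carcasses at −80°C.
3. Leave each gutted thorax and abdomen in hexane for ten minutes, concentrate to around 100 µL, and run gas chromatography–mass spectrometry.
4. Cluster relative hydrocarbon peak areas with Euclidean distances and Ward's criterion, and see whether caged bees fall with both hive groups.

If so, try choosing brains to match states between treatments. A pilot suits this approach, because whether it helps is unsettled. If carbon dioxide itself changes state, matching will hide that part of its effect. Report each treatment's forager-like share from the random collection alongside the sequencing results.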